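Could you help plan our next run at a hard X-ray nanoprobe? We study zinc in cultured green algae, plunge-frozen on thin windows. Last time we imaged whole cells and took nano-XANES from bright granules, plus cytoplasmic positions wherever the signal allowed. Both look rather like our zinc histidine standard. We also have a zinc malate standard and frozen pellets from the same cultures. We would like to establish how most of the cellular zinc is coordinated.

Each nanoprobe spectrum comes from the zinc in a tiny volume, so only well-supplied volumes produce a clean curve in a normal scan. Your cytoplasmic positions may thus be moderately enriched. Their likeness to granules cannot tell you about the dilute zinc, which might be the majority and have a different ligand.

1. Give priority to bulk XANES of the pellets, even if it requires another beamline. Your whole-cell conclusion should rest on this. Keep them frozen, because disrupted cells can expose zinc to new ligands.

2. Place every existing position on a histogram of map intensity, corrected for cell thickness, and label it high, moderate or low. Fill in the low end with longer counting, a defocused beam or sums of many weak spectra.

3. On a representative map, subtract background and divide the counts in pixels within your sampled intensity range by the total counts. Call this w. A species with fraction f in that range obeys f_bulk = w × f + (1 − w) × f_rest, where f_rest is its fraction elsewhere. Your points alone only confine f_bulk between w × f and w × f + 1 − w.

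4. Fit pellets and points with the same standards and calibration. The histidine edge lies about 1 eV below the malate edge, with a lower, broader white line. A malate component may also stand for citrate or hydrated zinc. Check by EXAFS, expecting Zn–O/N distances near 1.96–2.03 Å for tetrahedral sites and 2.06–2.12 Å for octahedral ones.

5. Try reproducing the pellet spectrum as a mixture of your point spectra. Failure suggests overlooked zinc or a preparation artifact. Evidence for this bias is limited, so handle both samples alike to help separate those explanations.

If the spectra match, or your points cover the concentrations holding most zinc, there is little cause for worry. If you cannot get bulk time, publish local speciation with loadings and leave the whole-cell answer explicitly open.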